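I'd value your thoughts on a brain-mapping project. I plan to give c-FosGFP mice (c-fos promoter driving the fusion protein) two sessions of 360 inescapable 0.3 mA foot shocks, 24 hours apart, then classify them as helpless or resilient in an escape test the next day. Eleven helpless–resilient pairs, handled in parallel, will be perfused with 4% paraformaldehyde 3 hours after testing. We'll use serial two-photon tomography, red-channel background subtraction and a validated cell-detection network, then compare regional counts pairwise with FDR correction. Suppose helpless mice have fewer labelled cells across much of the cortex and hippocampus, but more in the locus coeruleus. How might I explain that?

The counts reflect cells that recently drove the c-fos promoter strongly enough to cross a detection threshold, so the first question is whether the reporter could create the pattern. A transgene can differ from native c-Fos in sensitivity and persistence, but both groups carry the same construct and share the same timing. An artefact would have to distort expression according to behavioural outcome, and in opposite directions in different regions. That is unlikely. Three hours allows GFP to mature, while induction from the previous day's shocks should have largely faded. Parallel handling and the opposing regional changes also argue against a general fixation or detection difference.

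A more substantial consideration is that the test itself differs between groups. Mice that fail to escape generally receive longer shocks and shuttle less, whereas resilient mice move, explore and learn to end the shock. These differences could contribute appreciably to the map. They would still represent real differences in activation, but they prevent it from being read as a pre-existing cause of helplessness. Relating counts to shock duration and movement, or adding yoked animals, would help separate the contributions.

The likeliest explanation is that helpless mice recruit cortical and hippocampal circuits for exploration, contextual learning and active coping less strongly, while sustaining greater activation of the stress-responsive locus coeruleus. Excess noradrenergic drive might itself impair cortical function, but that remains a hypothesis requiring manipulation. The pattern can reasonably be reported as a neural correlate of helpless behaviour, with tyrosine hydroxylase staining to confirm that the brainstem cells are noradrenergic.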